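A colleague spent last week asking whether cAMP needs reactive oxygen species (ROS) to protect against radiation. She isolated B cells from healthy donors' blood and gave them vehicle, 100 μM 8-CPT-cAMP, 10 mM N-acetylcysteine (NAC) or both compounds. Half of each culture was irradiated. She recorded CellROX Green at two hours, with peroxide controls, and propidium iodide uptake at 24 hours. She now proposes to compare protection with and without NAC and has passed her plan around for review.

Her plan is sound. NAC with 8-CPT-cAMP is a problem in B-cell precursor leukemia cells, where the pair causes apoptosis by itself and can be mistaken for a loss of protection. Her cultures are normal blood B cells, which do not show that interaction. She has no reason to replace NAC or repeat the work, and can analyze it in the ordinary way.

1. She should gate all samples consistently, excluding debris while keeping dead cells, and take the propidium iodide-negative fraction as viability.
2. For each donor and treatment, she should calculate radiation-specific killing as 1 − (irradiated viability / matched unirradiated viability). Primary B cells die to some extent in culture anyway, and her unirradiated halves provide the right baselines.
3. She should subtract killing with the agonist from killing with vehicle. This gives the protection provided by 8-CPT-cAMP, which must be present before its mechanism can be examined.
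4. She should then subtract killing with both compounds from killing with NAC alone. This gives the protection that remains under the scavenger.
5. She should confirm that peroxide raised the CellROX signal and that NAC lowered the signal in irradiated cells given the agonist. Without a fall in ROS, unchanged protection would say little.
6. She should compare the two protection values within each donor, so that differences between people do not obscure the treatment effect.

If NAC reduces both ROS and protection, she can report support for ROS dependence, with a second compatible scavenger as the usual confirmation. If ROS drops while protection holds, the data argue against dependence. A partial reduction would suggest that ROS accounts for only some of the effect.

Whichever answer she gets, she should state it for normal blood B cells and this agonist. The analysis can go ahead with the files she already has.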